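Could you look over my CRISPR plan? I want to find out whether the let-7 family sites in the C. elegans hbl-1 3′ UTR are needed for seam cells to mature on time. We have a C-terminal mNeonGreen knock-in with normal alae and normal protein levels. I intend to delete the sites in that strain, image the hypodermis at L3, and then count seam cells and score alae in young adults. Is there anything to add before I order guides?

Add a second set of injections, making identical deletions in N2. Your fusion could be slightly less active despite normal alae and abundance. Derepressed worms might then glow brighter without gaining enough HBL-1 activity to delay development. The tag is too close to the sites to cross away later.

Delete sites precisely, individually and in combination, and keep both parents. Use the mNeonGreen lines for expression, dividing background-subtracted mutant signal by that of the tagged parent in the same L3 cells. Check by RT-qPCR that the mRNA responds similarly in both backgrounds.

Draw your developmental conclusions from the N2-derived lines. After trying 15°C, 20°C and 25°C, count seam cells and grade alae in both sets together. Milder defects in tagged worms despite similar derepression would implicate the tag. If a deletion looks harmless, retest it without a parallel repressor, against that mutant alone.

Such masking is established for just one fusion, so yours may be fine. Trust it for phenotyping once a moderate allele behaves alike in both backgrounds.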